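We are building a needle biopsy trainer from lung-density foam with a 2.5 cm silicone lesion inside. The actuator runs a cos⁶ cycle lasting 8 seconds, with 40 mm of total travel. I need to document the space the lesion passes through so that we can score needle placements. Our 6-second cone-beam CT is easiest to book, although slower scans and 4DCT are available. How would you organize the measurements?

Use a 4DCT maximum intensity projection as your scoring reference, since the quick scan may show little beyond the lesion at exhale. Positions crossed briefly appear in so few views that they fade into streaks. This failure sets in abruptly, so success at a short stroke will not validate a long one.

1. Calculate both possible outcomes. With d = 2.5 cm and half-travel A = 2 cm, the static volume V = πd³/6 is 8.2 cc. A complete envelope, V + πd²A/2, is about 28 cc. A collapsed one, roughly 1.2V, is about 10 cc.
2. Locate your transition by stepping A from 5 to 20 mm. A 2 cm lesion should be complete through 10 mm and collapsed from 15 mm. Other sizes are unverified, so both estimates are provisional, but travel exceeding the diameter is a warning.
3. Segment every image at −600 HU and edit artifacts with unchanged lung window settings.
4. Repeat the quick scans, because each misses part of your 8-second cycle.
5. Register on the stationary housing, compare with the reference, and confirm with a 60-second scan.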